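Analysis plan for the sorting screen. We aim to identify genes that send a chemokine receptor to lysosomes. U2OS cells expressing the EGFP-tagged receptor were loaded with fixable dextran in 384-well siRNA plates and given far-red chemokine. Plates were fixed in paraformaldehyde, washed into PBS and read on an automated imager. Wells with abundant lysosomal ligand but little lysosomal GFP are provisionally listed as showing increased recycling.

These plates were never permeabilized. Lysosomal GFP can stay dark despite fixation and neutral buffer, so delivered receptor could be scored as recycled. Before calling hits, we will apply 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, leaving matched wells untreated. We will compare background-subtracted GFP within dextran masks at identical settings. Recovered signal will count as delivery, while continued absence will prompt receptor staining and protease inhibitor tests. Evidence for unmasking is limited and residual acidity is an unproven cause, so this comparison will establish its importance here.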